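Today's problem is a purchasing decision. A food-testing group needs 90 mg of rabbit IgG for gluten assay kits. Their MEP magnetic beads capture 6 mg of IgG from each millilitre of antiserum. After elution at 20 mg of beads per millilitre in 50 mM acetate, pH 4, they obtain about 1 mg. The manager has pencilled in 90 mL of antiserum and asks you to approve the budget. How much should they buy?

Possibly only a quarter of that. The budget treats one milligram out of six as a fixed yield, but the other five are probably sitting on the beads. Weak acetate can be a poor eluent in a thick suspension, and pushing the pH below 4 may gain you nothing.

So, before ordering, raise the acetate to 0.5 M, keep pH 4 and 20 mg/mL, and mix for ten minutes. You can provisionally expect three quarters back.

Now do the arithmetic. Serum needed equals the target mass divided by the product of capture per millilitre and fraction released. Ninety divided by 4.5 is 20 mL. If someone triples the bead concentration during scale-up, release drops to about half, and you need 30 mL.

Would I sign yet? No, because this behaviour hasn't been consistent across labs. Have them try 0.05 to 1 M on their own loaded beads and budget from the weakest adequate buffer. Insist on an IgG-specific assay, since roughly a quarter of the protein may now be contaminants, and allow for any cleanup losses.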